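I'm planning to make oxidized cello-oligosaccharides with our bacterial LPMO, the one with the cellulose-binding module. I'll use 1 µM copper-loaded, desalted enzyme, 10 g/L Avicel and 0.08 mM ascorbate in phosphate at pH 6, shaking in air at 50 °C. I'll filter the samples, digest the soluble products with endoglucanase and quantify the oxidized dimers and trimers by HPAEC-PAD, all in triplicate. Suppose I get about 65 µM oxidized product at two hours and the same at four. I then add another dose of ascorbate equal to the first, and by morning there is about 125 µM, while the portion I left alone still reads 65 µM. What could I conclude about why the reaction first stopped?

Your first 80 µM of ascorbate would have yielded about 65 µM of oxidized product, and the second about 60 µM more. With air and no added peroxide, each ascorbate supplies two electrons, enough for roughly one cleavage, whether oxygen is used directly or first becomes hydrogen peroxide. Both yields sit a little below that ceiling, as expected if some ascorbate is wasted and some oxidized ends remain on the filtered cellulose.

An early LPMO plateau often suggests oxidative self-inactivation. That reading fits reactions with millimolar reductant, where plenty may remain when product formation stops. You have supplied so little that the product alone accounts for most of it. Moreover, ascorbate cannot repair an oxidatively damaged active site, so dead enzyme would not give you a second round.

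Exhaustion of accessible cellulose fails for a similar reason, because the reaction resumed without fresh Avicel. Product inhibition or enzyme stranded by its binding module should also have persisted after the addition. Oxygen shortage is unlikely with shaking and such modest consumption. Free copper chemistry is a poor explanation given the desalting and the nearly stoichiometric yield of specific products. Finally, the untouched portion stayed at 65 µM, which excludes slow continued turnover or overnight release as the source of the increase.

The similar yields would not show that all the enzyme survived, however. The second dose had all night, and a reduced amount of active enzyme could reach much the same endpoint. Nor would they separate ascorbate's role in reducing the copper from its role in generating peroxide.

I would conclude that the reaction first stopped because it ran out of ascorbate, while active enzyme and usable substrate remained. Although depletion is inferred from the products, I would be quite confident given those numbers, and you need no further control to make that claim.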